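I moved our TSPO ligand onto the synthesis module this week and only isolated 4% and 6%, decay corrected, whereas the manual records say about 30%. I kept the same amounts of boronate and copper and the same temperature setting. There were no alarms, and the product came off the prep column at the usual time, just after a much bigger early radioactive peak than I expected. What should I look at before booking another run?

Check first whether the reactor gets any air. That early peak is probably unreacted fluoride, and modules run under inert gas, whereas manual copper labelings get oxygen for free. Add an air purge after drying.

Next, compare base loads. If the manual runs used aliquots, the whole eluate brings much more carbonate, so reduce it or switch to a triflate eluent. Then do a cold run to check drying, reagent delivery and actual liquid temperature, adjusting whichever falls short. Load the copper and boronate at the last minute.

On the next hot run, take a crude TLC and label a little module-dried fluoride by hand. If only the manual reaction works, suspect air, delivery or heating, provided the base loads match. If both fail, fix the elution and drying.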